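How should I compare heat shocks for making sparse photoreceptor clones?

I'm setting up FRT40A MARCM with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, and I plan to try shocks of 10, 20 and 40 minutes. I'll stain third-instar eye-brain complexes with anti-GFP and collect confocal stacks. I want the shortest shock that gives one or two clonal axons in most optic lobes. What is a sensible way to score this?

Most people would start by counting green fibers entering each lobe. That can make an ineffective shock look ideal, because in some MARCM stocks Bolwig's nerve, the larval optic nerve, stains for GFP despite Tub-Gal80. If yours does, you would gain one false projection per lobe, about the yield you want.

Image the disc, optic stalk and lobe together. Find the nerve first: it comes from near the mouth hooks, crosses the eye-antennal disc without having cell bodies there, and follows the stalk into the brain. Exclude it, and count only axons that you can trace to GFP-positive cell bodies in the disc.

Whether your FRT40A combination labels the nerve isn't established, so stain several unshocked larvae of the full genotype with anti-GFP alone. If only the nerve stains, proceed. If nothing does, confirm that the nerve is intact and shocked siblings give clones. Scattered disc cells suggest leaky FLP, and labeling of all photoreceptors means you should verify that Gal80 is present.

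Then choose the shortest shock that gives enough traced axons.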